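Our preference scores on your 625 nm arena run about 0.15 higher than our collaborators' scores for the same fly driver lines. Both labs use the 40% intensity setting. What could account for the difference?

My best bet is that your flies get different amounts of light, since 40% is only a drive setting and output varies with LEDs, diffusers and age. Measure irradiance at 625 nm at the floor of each quadrant in both labs, ideally with one meter, and match in µW/mm².

If that agrees, compare retinal dose and freshness, then starvation, age, sex and temperature. Run one video through both analyses too, because scoring only the end of a trial usually gives larger values.

Your existing data can narrow it down. Stronger activation should generally make aversive lines more negative as well as attractive lines more positive. If everything shifts upward, suspect a baseline attraction to red light, and subtract each lab's own score for the empty driver crossed to the same effector. Use empty split-GAL4 for split lines, since it can be attracted even when empty GAL4 is not. If the baseline is responsible, the corrected scores should agree. Should the gap persist, swap ready-reared flies to separate rig from rearing.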